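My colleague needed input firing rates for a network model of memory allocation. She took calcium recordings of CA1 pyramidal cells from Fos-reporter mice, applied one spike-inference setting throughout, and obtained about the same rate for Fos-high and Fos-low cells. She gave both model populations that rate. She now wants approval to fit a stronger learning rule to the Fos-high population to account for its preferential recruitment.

Revisit the input rates first, because the fitted rule could absorb a hidden firing difference. Fos-induced CA1 cells yield less fluorescence per action potential in slices, even with similar kinetics and electrical properties. Matching inferred rates thus point to extra or differently patterned Fos-high spikes. Evidence is sparse, so she should image patched cells from her own preparation while evoking counted spikes. Given roughly linear responses, relative firing is the high-to-low ratio of integrated signal per second divided by the corresponding ratio per spike. Meanwhile, she should also fit the model with higher Fos-high rates.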